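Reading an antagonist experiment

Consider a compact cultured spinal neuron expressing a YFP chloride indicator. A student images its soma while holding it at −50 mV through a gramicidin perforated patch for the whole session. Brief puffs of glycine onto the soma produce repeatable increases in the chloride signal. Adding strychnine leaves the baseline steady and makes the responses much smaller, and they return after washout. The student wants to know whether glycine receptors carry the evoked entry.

Read the reduction as block of entry through glycine receptors, and quantify it by comparing baseline-subtracted peaks before, during and after strychnine. Extra care is needed when a neuron's voltage is free to move, because a blocker may then depolarize it and raise chloride through other routes. That possibility calls for a repeat in low external chloride and a voltage recording. Here the soma stays at −50 mV throughout, so the drug cannot depolarize it, and there is no baseline rise to explain. The ordinary comparison, with matched vehicle, is sufficient.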